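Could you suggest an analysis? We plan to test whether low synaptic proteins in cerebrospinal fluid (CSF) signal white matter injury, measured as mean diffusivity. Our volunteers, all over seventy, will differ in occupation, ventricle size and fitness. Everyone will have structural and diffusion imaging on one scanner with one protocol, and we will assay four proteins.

Reply: Most people would worry about scanner differences, but you have only one. I would look at anatomy that can leak into your measurements, since any index with an unintended contributor flags whoever has most of it. Information scores used to find excitatory synapses do this, promoting unconnected neurons because one's spike predicts the other's silence.

Your contributor may be big ventricles, which could both dilute the proteins and add fast-diffusing CSF to white matter voxels. Low protein would then falsely seem to signal injury.

Thresholding fractional anisotropy and covarying white matter volume won't rule that out. Take the standardised residual of ventricular volume regressed on intracranial volume. Run each protein's model, with age and sex, before and after adding it, keeping the same participants. Report both estimates with confidence intervals, and withhold the biological reading wherever the coefficient drops substantially.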